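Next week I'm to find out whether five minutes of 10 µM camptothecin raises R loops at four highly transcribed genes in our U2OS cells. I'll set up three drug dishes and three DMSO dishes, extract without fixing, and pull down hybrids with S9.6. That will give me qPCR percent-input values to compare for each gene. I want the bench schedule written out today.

I need a second timer. After the pulse, all six dishes get a PBS rinse and 15 minutes in plain growth medium, and only then lysis buffer.

My instinct would be to lyse instantly, but at some responsive genes that leaves brief gains invisible and sustained ones smaller. Unsealed topoisomerase I nicks probably loosen hybrids during extraction, though that is an inference. The wait could also let hybrids grow, so I can't equate my numbers with the gain at five minutes. I'll include it and label the results “after 15 minutes of recovery.”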